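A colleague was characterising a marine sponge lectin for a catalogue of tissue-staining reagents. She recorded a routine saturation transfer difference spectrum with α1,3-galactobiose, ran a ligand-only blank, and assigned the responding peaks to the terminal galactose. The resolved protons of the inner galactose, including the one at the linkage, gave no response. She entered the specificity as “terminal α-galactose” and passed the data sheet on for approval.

The entry names a monosaccharide, yet the only compound tested was a disaccharide. The inner residue was present whenever binding was seen, so nothing shows that it can be removed.

Its quiet linkage proton offers little reassurance. A ring can touch the protein along another edge, through hydroxyls that are invisible in heavy water and beside protons that overlap. Such a residue may make up some 30% of the buried surface, and losing it can push weak binding below detection. Whether that is common remains unknown.

Before approval, she should measure methyl α-galactoside and α1,4-galactobiose next to the original ligand. Each sample should contain 25 µM lectin and 2 mM sugar, with 2 s saturation at 288 K.

Three positives would justify her entry. A response from the original alone would point to a requirement for the inner galactose and its linkage. If the isomer is the sole failure, a clash is likely. If the glycoside is the sole failure, the lectin probably needs further contacts but accepts both linkages. She should confirm negatives by competition, since slow release also suppresses these signals, and put the tested concentration on the sheet.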